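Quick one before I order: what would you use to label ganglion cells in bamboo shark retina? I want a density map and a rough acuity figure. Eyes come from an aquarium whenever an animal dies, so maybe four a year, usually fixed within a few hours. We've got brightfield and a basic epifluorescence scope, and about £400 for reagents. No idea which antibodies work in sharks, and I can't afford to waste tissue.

I'd use cresyl violet on whole-mounts and skip antibodies. It's the standard approach for shark retinal topography, tolerates variable fixation and gives permanent brightfield slides. Dye, gelatin, solvents and mountant should fit your budget.

Mark dorsal, remove the cornea and lens, and fix in 4% PFA for about 24 hours before storing in cold PBS with azide. Clear off the vitreous, rechecking the centre and horizontal meridian, where remnants could weaken staining and hide the densest cells. Dry the retina ganglion cell side up on a gelatin slide, and stain with 0.1% cresyl violet for 10 to 15 minutes, testing a peripheral scrap first.

The catch is that displaced amacrine cells also stain. Count all neurons in the layer, and separately tally the larger, Nissl-rich presumed ganglion cells.

The alternatives are more limited:

- DAPI is a cheap backup for total counts, but distinguishes cell types poorly.
- RBPMS antibody is worth trying on offcuts if someone can spare an aliquot, but I wouldn't assume it works in bamboo shark.
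- Retrograde tracing identifies ganglion cells best, but generally needs living tissue.

For acuity, measure the lens diameter before fixation and the retinal area before and after staining. Estimate focal length from the lens radius (about 2.75 times is commonly used for sharks), then combine it with shrinkage-corrected peak density. Treat the result as an upper limit, provided the centre and meridian stained as well as the periphery. Faint patches there are missing data and can make the figure too low.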